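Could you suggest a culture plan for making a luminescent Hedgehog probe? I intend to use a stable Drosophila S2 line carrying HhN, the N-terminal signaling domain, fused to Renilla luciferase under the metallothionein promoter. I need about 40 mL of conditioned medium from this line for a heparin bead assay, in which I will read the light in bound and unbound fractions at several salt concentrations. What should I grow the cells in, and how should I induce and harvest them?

Use ordinary complete Schneider's medium. The medium needs special attention when S2 cells overexpress a full-length Hedgehog fusion, because that precursor uses cholesterol to cleave itself and the usual supply is too small. Adding cholesterol concentrate then raises both cleavage and secretion. Your line makes HhN, which has no self-cleavage step, and the concentrate does not increase its secretion. You also have no full-length culture whose conditions you need to match.

1. Expand the line at about 25 °C in your usual complete medium until you have enough healthy, actively dividing cells for a little over 40 mL of culture. Grow a small flask of parental S2 cells alongside it to provide a blank.

2. Pellet the cells gently and resuspend them at your normal induction density in fresh medium containing 100 µM copper sulfate. That is 1 µL of a 100 mM stock per mL. Treat the parental cells the same way.

3. Leave the cultures to express for about 36 hours.

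4. Remove the cells with a gentle spin, so that they do not break and spill intracellular fusion into the harvest. Transfer the supernatant and spin it again, harder, to clear debris.

5. Read Renilla activity in a dilution series, subtracting the signal from matching dilutions of parental medium. Pick a working dilution that is well above background and within the reader's linear range.

6. Blot a sample with an antibody against Renilla to confirm that the probe is the expected size, as you would for any fusion used in a binding assay.

7. Pool the harvest and keep it on ice, so that every salt condition receives the same material.

Go ahead with the medium you already stock, and add an equal amount of luciferase activity to each tube of beads.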